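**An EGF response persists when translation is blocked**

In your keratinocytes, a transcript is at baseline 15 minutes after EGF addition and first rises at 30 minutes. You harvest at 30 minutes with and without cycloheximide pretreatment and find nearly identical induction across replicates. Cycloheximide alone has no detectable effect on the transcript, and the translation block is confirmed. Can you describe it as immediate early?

Yes. Resistance to cycloheximide can mislead when RNA is collected well after induction begins, because an initially suppressed transcript has had time to catch up. Your harvest coincides with the first rise, so there was no earlier induction whose suppression you could have missed.

Proceed with the usual calculation on linear values: inhibition = 1 − (combined − untreated)/(EGF alone − untreated). Nearly identical induction puts this below the conventional 20% cutoff. Report the transcript as immediate early in EGF-treated keratinocytes, and state that you tested it at onset.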